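A cell biologist would naturally assume that if removing TDP43's aromatic residues stops both droplet formation and efficient splicing, splicing needs droplets. Yet I read that two of those residues, both tryptophans, support splicing separately. Changing only the phenylalanines prevents droplets and largely spares splicing.

Marrow replacement sets a similar trap. Meant to exchange blood cells, it can leave irradiated mice lacking the enzyme iNOS unable to gather lymphocytes in lymph nodes, possibly through poor vessel dilation. That looks like weak proliferation. Each intervention breaks more than its interpretation allows for.

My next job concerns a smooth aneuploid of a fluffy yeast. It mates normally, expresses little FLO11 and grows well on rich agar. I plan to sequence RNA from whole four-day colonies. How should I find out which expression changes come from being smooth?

I must remove a trait by independent means, and anything else I break will be counted as that trait's effect. The obvious deletion, flo11Δ, is my all-aromatic mutant. Besides flattening colonies, it shifts many genes, including FLO11's own regulators, probably through feedback. It could resemble this aneuploid because both lack Flo11, and I would overrate smoothness, which can change very little.

My counterpart to the phenylalanine mutant is cis3Δ, which lacks a cell wall protein. I'll make two isolates of each deletion in the euploid parent, verify that cis3Δ is smooth with FLO11 largely preserved, and sequence them alongside parent and aneuploid. The quieter smooth mutant will supply my morphology estimate, and overlap with flo11Δ alone won't count toward it.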